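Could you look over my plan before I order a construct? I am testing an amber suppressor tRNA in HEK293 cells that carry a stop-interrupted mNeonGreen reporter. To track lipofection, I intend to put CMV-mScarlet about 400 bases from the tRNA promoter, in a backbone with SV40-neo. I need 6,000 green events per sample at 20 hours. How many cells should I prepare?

Change the construct first. Put the tRNA in a backbone without CMV-mScarlet or SV40-neo, and co-transfect the marker. A strong Pol II unit on the same molecule can leave severalfold fewer cells with detectable Pol III activity, potentially below 2% at your endpoint. Reversing it is unlikely to help. You could easily overlook the shortage, since the red percentage and the intensity of the remaining green cells may seem ordinary.

Next, pilot the tRNA alone, the two-plasmid mixture and, if you still want it, the combined design. Match copy numbers and top up with promoterless DNA. Add marker alone for background, plus a combined plasmid with inactive Pol II cassettes to separate transcription from size. At 12 and 20 hours, score green cells as a percentage of everything alive, keeping brightness separate. The evidence is narrow, so confirm that splitting the plasmids preserves readthrough.

Finally, use harvest = 6,000 / (positive fraction × recovery). Until measured, assume the combined design gives a tenth of the tRNA-only fraction. If that meant 1%, with 60% recovery, you would need one million cells.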